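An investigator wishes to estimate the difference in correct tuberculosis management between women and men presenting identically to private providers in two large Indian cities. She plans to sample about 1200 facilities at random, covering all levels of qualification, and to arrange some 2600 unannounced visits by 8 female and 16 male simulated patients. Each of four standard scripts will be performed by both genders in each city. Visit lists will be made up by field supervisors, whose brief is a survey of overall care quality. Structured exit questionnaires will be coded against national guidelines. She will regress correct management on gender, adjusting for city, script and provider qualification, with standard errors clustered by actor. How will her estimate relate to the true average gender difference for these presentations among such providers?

The first thing I would examine is the allocation, since supervisors draw up the lists without formal randomisation. Bias would require them to send women systematically to better or worse providers within the same city, script and qualification level. Even if good and poor providers differed by 30 percentage points, women's share of good providers would have to differ from men's by about ten points to create a three-point artefact. Supervisors organising a general quality survey have little reason, and little information, to sort visits that way. Travel or safety considerations could cause some neighbourhood imbalance, but it is unlikely to be that large after adjustment. She can check by comparing locations and, where facilities saw both genders, adding facility fixed effects.

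The other concern is that gender is represented by only 24 people, eight of them women. An unusually persuasive actor could shift a group's average. Standard scripts limit this, and having both genders perform every script in each city prevents confounding with case or place. The remaining individual variation mainly costs precision. Clustering by actor is appropriate, although with so few clusters I would use a wild cluster bootstrap for the interval.

You can expect her estimate to be approximately unbiased for the average gender difference for these presentations among the sampled types of provider. Its uncertainty will be roughly several percentage points either way, so it should reveal a large gap but could miss a small one.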